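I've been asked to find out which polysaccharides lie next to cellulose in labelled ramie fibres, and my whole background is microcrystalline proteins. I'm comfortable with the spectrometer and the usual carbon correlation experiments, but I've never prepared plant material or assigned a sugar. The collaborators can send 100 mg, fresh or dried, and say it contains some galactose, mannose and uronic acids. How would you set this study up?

Ask for fresh, never-dried fibres, assign the sugars by refocused INADEQUATE, then look for cellulose contacts by spin diffusion. Drying can irreversibly change those contacts. Confirm the enrichment, ideally above 90%, and that the fibres haven't been degummed, which strips the polymers you want.

- Cut the fibres to about 1 mm, blot them and pack 30 to 50 mg in a sealed 3.2 mm rotor. Keep 10 to 20 mg for sugar and linkage analysis, and freeze the rest.
- At 12 to 14 kHz and about 10 °C, compare 1 ms CP with direct excitation at 2 s and 30 s delays to see rigid, mobile and total carbon.
- Allow a day each for CP and direct INADEQUATE. Start from cellulose C4 at 89 and 84 ppm, galactan C1/C4 at 105/78, mannan C1 near 101 and galacturonan C1/C2 near 100/69. These use the TMS scale, about 2 ppm below your DSS values.
- Record 30 ms DARR for intraresidue peaks, then PDSD at 0.3, 1 and 1.5 s over three or four days.

Ramie is mostly cellulose, so expect weak cross peaks. Read slices from resolved matrix signals towards 89 ppm, since 105 ppm is shared by several polymers. Transfer at long mixing means proximity within roughly a nanometre, rather than binding.

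Mobile neighbours may show no contacts. If so, repeat near −20 °C or colder to slow them, accepting broader lines.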